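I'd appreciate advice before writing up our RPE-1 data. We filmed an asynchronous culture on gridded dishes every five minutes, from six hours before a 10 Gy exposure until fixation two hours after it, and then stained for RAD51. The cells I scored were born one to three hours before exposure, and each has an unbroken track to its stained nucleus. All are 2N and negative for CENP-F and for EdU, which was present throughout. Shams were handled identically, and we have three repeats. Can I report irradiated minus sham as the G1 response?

Report irradiated minus sham as the G1 response, just as you propose. Use the same age window and focus criteria in both groups, ideally with the treatment hidden from the scorer, and aim for about 200 nuclei per group in each repeat. Calculate the difference in the fraction of positive nuclei for each repeat and show all three values. Where foci are too crowded to count, also give total focus area multiplied by mean focus intensity for each nucleus.

This reading becomes unsafe when a growing culture is classified from fixed images alone. Some apparent G1 responders may then be daughters of cells that were irradiated in G2 or mitosis, and it takes a parallel culture with division blocked to assess their contribution. Your films already settle the matter. Every scored cell was born before the exposure and was followed to fixation without entering S phase, so it received its dose in G1. You have no need for a nocodazole arm.

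State the tracking criteria in your methods, and describe any increase as RAD51 recruitment, since foci do not show that recombination finished.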